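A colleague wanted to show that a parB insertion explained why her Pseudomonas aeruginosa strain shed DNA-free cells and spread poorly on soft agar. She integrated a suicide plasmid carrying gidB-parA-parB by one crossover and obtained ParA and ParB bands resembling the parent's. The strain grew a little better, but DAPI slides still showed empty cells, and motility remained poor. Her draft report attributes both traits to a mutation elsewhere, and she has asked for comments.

The attribution is premature. In P. aeruginosa parB mutants, an integrant can have normal-looking amounts of both proteins and still fail at segregation and motility. Small errors in balance or timing could escape a blot, although the cause is unknown and the evidence comes from one allele in one background.

The experiment should have been planned around restoring the native locus. She should finish the exchange, rebuilding the vector with sacB if necessary, and select the second crossover on sucrose. PCR and sequencing must show that the vector, duplication and insertion are all gone.

She should then grow parent, mutant, integrant and revertant to the same phase in one medium. About 1,000 cells will reveal the defect, but a claim of full rescue needs at least 5,000. Swimming and swarming each need an assay, since better growth establishes neither. She should also repeat both blots and examine ParB foci.

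Recovery would map the defects to the replaced region. A mutation elsewhere becomes the leading suspect if the verified revertant stays defective.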